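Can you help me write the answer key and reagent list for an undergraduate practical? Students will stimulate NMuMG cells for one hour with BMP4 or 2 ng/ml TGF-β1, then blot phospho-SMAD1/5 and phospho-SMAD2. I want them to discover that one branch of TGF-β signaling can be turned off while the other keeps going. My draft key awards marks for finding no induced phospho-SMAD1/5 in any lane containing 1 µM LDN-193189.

That key would penalize correct blots. In NMuMG cells, 1 µM LDN-193189 erases the BMP4-induced band but merely weakens the TGF-β-induced one.

Put SB-431542 on your reagent list, and add a TGF-β1 lane with 1 µM LDN-193189 plus 0.125 µM SB-431542. This gives the demonstration you want, with induced phospho-SMAD1/5 undetectable and phospho-SMAD2 largely retained. Supply the SB-431542 prediluted, as 10 µM wipes out both.

Keep the single-drug lanes, and award the marks for explaining why blocking BMP4 does not prove that TGF-β's SMAD1/5 branch is off.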